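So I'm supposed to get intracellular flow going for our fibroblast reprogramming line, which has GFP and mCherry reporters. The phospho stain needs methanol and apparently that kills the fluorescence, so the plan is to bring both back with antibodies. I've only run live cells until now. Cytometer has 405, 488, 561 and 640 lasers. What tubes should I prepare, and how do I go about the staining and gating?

I'd fix with formaldehyde, permeabilize with methanol, then stain with directly conjugated antibodies: Alexa Fluor 488 anti-GFP, Alexa Fluor 594 anti-mCherry (561 laser) and Alexa Fluor 647 anti-phospho, plus a violet fixable viability dye. Matching each dye to its reporter keeps any surviving fluorescence in the right channel.

Prepare these tubes, with about a million cells each:

1. Unstained parental cells show autofluorescence.
2. Fully stained parental cells set the reporter background.
3. Single-color controls provide compensation. Use capture beads for antibodies and partly heat-killed cells for viability.
4. Fluorescence-minus-one tubes help place each gate.
5. Fully stained GFP-only and mCherry-only cells check antibody specificity. Many red-protein antibodies are specific, but the odd one also binds EGFP, so swap yours if it makes GFP-only cells double positive after compensation.
6. Stimulated and inhibitor-treated cells validate the phospho stain.
7. Your samples get everything, with a live aliquot run beforehand to compare reporter percentages.

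Then stain as follows:

1. Detach quickly and add viability dye in cold, protein-free PBS for 10 to 15 minutes, then wash. For short-lived phospho signals, skip this dye and fix immediately after detaching.
2. Fix in 2 to 4% methanol-free formaldehyde for 15 minutes at room temperature, then wash.
3. Loosen the pellet and add ice-cold 90% methanol dropwise while vortexing to prevent clumps. Leave for 30 minutes on ice, or store at minus 20°C.
4. Wash twice in PBS with 1% BSA, spinning at about 800 g because these cells pellet poorly.
5. Stain in 100 µl for an hour at room temperature in the dark, starting at the suppliers' dilutions and titrating. Wash twice and filter.

Gate on scatter, singlets, viable cells and then GFP versus mCherry, and compare median phospho intensity between populations. Reset your scatter gates, since methanol shifts them.

Pilot this first, including an unstained, processed reporter sample, because fixing beforehand sometimes preserves enough fluorescence to skip the reporter antibodies. If the conjugates are too dim, use unconjugated primaries with cross-adsorbed secondaries, choosing hosts that differ from each other and from the phospho antibody, which is often rabbit.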